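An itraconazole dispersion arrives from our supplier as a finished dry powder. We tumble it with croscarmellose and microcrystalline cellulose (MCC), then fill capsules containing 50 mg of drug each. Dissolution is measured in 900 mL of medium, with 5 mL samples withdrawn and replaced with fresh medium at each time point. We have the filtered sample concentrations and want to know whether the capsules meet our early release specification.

Each concentration reflects drug that has left the powder, so first consider how that powder was made. If drug solution dries in contact with MCC, release may rise or fall regardless of good solubility. Experience differs among labs, and such a process should be checked against late MCC addition and a dry blend. This dispersion was dry before it met the MCC. That effect cannot arise, and the standard mass balance is all we need.

At sample n, the vessel holds a dissolved mass equal to its volume times the concentration, Cn. Each earlier sample removed its own volume times its own concentration, while the replacement medium restored volume without adding drug. Total release is therefore what is dissolved now plus what was previously withdrawn.

With concentrations in mg/mL, this gives:

Percent released = 100 × (900 × Cn + 5 × sum of earlier concentrations) / 50.

Calculate this for each vessel at the specified time, and apply the acceptance criteria as usual. If the capsules pass, keep the existing blending process.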